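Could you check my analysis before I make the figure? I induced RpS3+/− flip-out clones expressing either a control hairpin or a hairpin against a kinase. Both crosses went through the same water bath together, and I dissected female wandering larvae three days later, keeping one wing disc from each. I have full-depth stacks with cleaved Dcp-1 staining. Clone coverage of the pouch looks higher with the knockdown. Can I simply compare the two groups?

Minute cells occupy substantially less of the wing pouch in males than in females, although border apoptosis shows no detectable sex difference. The gap persists with autosomal FLP and is absent in neutral clones. It causes trouble when samples contain both sexes, because an unequal mix can imitate rescue or enhancement. Your larvae were all female and shared a heat shock, so that cannot explain your difference. Go ahead with the ordinary comparison.

Divide loser area by pouch area for each disc, plot the individual values, and compare the groups with a two-sample test such as Mann–Whitney. Give the size of the difference and a confidence interval.

Then use your stacks to score the fraction of Dcp-1-positive losers within about 8 µm of winners and in clone centres, including the basal sections. Higher coverage with less border death would support reduced competitive killing. Higher coverage with unchanged border death would point towards growth. State in the legend that the discs came from females.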